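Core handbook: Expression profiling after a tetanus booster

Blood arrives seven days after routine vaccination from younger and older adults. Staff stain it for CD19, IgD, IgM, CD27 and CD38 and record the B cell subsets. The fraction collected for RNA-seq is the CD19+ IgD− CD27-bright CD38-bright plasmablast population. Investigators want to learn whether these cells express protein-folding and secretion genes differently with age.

Use the conventional sort for this project. Hidden memory cells are a concern when groups are compared using the IgD+ CD27− naïve gate, where unequal contamination can imitate an intrinsic difference. Here we collect plasmablasts, whose distinctive staining normally gives a very pure population.

1. Process blood promptly, because plasmablasts survive storage poorly.
2. Exclude dead cells and doublets, since both add unrelated RNA.
3. Gate the CD27-bright CD38-bright cluster consistently in both age groups. Leave out additional CD20, CD21 and CD24 gates, which would reduce yield for little benefit.
4. Rerun a small aliquot to confirm that the instrument collected the intended events. Purity varies between labs, so record your own.
5. Balance ages across library batches, so that processing does not masquerade as an age effect.
6. Compare expression in the usual way, with donors as replicates, because cells from one person are not independent.

If the project later adds naïve fractions, check their receptor mutations before comparing ages, as evidence on their purity is mixed.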